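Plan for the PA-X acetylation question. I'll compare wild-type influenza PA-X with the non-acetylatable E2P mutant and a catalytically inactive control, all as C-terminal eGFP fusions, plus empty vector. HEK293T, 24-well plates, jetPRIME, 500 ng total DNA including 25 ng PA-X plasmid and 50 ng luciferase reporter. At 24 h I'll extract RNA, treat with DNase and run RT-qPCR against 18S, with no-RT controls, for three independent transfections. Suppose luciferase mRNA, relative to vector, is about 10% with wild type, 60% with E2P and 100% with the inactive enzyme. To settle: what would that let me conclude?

The inactive fusion matches vector, so reporter loss requires PA-X nuclease activity. Could the bulky eGFP distort the comparison? All three proteins carry it at the opposite end from the mutation, and tagged wild type still removes 90% of the reporter, so the tag is an unlikely source of the difference.

E2P removes only 40%, leaving six times as much mRNA as wild type. If the three transfections agree, I can conclude that E2P substantially weakens, but does not abolish, PA-X shutoff in these cells. That is consistent with N-terminal acetylation supporting shutoff, whether through protein level or activity, although what I have directly measured is the effect of the substitution.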